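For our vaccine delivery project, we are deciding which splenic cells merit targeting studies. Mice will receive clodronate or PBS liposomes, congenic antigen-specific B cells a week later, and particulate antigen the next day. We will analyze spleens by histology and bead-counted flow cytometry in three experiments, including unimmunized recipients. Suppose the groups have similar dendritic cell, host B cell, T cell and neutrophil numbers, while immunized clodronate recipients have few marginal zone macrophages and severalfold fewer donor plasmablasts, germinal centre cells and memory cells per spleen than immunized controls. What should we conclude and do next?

We are tempted to credit marginal zone macrophages, but first we need to account for the missing donor cells. They might never have settled in the treated spleens, which our unimmunized recipients will reveal. Direct poisoning seems unlikely, since free clodronate clears quickly and the cells arrive a week later. Diversion from one fate into another fits poorly because plasmablasts, germinal centre cells and memory cells all fell, and bead counts exclude a mere shift in proportions.

Where else did the liposomes go, though? Given intravenously, they also reach CD169-positive metallophilic macrophages, red pulp macrophages and Kupffer cells. Normal dendritic cell, lymphocyte and neutrophil counts say nothing about these. Red pulp macrophages may be returning by day eight, but metallophils are very probably still missing. They sit at the follicle's edge, well placed to pass particles to B cells, so their loss could produce our entire result. We risk building a targeting programme around the one depleted population we happened to score.

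The antigen also has to go somewhere. Without these macrophages it may wash through the spleen, so the cells could matter simply as traps, and directing more vaccine into them might only get it degraded. CD169-driven ablation would probably not identify the responsible subset, because it tends to remove both marginal zone populations. Their recovery rates offer a better handle, as red pulp macrophages generally return first, metallophils next and marginal zone macrophages last.

Provided engraftment is equal, we should conclude that a clodronate-sensitive population, probably macrophages, supports this response. Next we will repeat the transfer and immunization about one, two, four and eight weeks after liposomes, with matched PBS controls, staining companion spleens for SIGN-R1, CD169 and F4/80 at each immunization. If the response returns while SIGN-R1 cells are still absent, we pursue the subset that returned with it. If it waits for them, marginal zone macrophages earn the targeting studies.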